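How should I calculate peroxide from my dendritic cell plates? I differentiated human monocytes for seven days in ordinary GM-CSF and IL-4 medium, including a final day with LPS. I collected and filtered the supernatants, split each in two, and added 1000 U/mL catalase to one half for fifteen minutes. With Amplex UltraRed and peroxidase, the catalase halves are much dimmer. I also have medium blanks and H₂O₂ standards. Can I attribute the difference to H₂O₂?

Yes, you can. Catalase becomes harder to interpret when living cells spend days with it. They may adapt and show a higher intracellular oxidant signal even as medium peroxide falls, so a resulting phenotype cannot simply be blamed on oxidant loss. Your enzyme went into filtered supernatant after the culture had ended. No cells encountered it, and it serves as an ordinary assay specificity control.

For each sample, subtract the fluorescence of the catalase half from that of the untreated half. Divide the difference by the slope of your H₂O₂ standard curve, then multiply by any dilution factor. The standards should be in matching medium, both halves should have the same final volume, and readings should lie within the linear range. Confirm that the same catalase treatment brings a peroxide standard down to about the blank.

Average technical replicates within each donor and report catalase-sensitive H₂O₂ in the supernatant. You don't need intracellular staining or antioxidant rescue cultures to support that statement.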